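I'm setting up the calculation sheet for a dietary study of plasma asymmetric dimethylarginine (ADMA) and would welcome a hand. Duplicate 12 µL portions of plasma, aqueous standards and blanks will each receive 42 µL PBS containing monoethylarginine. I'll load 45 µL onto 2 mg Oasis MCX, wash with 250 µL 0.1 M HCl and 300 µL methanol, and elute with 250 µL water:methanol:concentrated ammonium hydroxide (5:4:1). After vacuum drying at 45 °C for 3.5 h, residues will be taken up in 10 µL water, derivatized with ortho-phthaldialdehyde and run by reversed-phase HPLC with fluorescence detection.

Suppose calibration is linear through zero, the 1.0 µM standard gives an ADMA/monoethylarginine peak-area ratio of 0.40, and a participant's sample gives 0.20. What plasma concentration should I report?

With calibration through zero, the concentration is the sample's area ratio divided by the slope, which here is 0.40 per µM. Plasma and standards have the same starting volume, internal standard addition and handling, so the dilution and the loading of 45 of the 54 µL cancel.

Could extraction losses bias the result? They would have to alter the recovery of ADMA relative to monoethylarginine, and do so differently in plasma and aqueous standards. The two compounds are isomers with the same strongly basic guanidino group, so both stay on MCX through the acid and methanol washes and elute together in the ammoniacal solvent. Because monoethylarginine is added beforehand, even a 20% loss would shrink both peaks alike and leave their ratio intact. Your sheet needs no separate recovery or dilution factor.

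Calculate each duplicate as (sample ratio ÷ standard ratio) × standard concentration, then average the pair. Here that is (0.20 ÷ 0.40) × 1.0 µM, so report a plasma ADMA concentration of **0.50 µM**.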